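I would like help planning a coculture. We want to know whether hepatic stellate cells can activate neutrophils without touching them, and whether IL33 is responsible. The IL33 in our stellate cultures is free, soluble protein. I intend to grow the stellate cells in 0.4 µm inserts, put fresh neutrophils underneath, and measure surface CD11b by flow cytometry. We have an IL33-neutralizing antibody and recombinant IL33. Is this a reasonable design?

Yes, use the inserts as planned. They can mislead when the question is lipid transfer: label from neutrophils can reach dormant colorectal cancer cells in conditioned medium without appearing across a 0.4 µm membrane. Your candidate is a free, soluble protein, however, and freely diffusing factors are what inserts are suited to testing.

1. Establish the stellate cells in the inserts. Use the same medium and volumes throughout, and prepare cell-free inserts as the baseline.
2. Isolate the neutrophils gently and plate equal numbers in the lower wells. Use them promptly, since handling and aging alter CD11b.
3. Set up stellate inserts with no antibody, with the neutralizing antibody and with a matched isotype control. Add the antibodies before bringing the cells together, and include antibody-only neutrophil wells to reveal any direct activation.
4. Add recombinant IL33 to some cell-free inserts, with and without neutralizing antibody. This tests whether your neutrophils respond in this setup and whether the antibody blocks that response.
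5. Collect neutrophils at a few matched times over the first several hours. Stain for CD11b and viability, and analyze live single cells. Measure IL33 in the lower medium by ELISA to document exposure.
6. Repeat with independent neutrophil donors, comparing each condition with that donor's own baseline.

A rise in CD11b beneath stellate cells shows that contact is unnecessary. If neutralization reduces that rise and the isotype control does not, IL33 contributes to it. If the rise persists under an antibody that blocks recombinant IL33, other secreted factors are probably involved.

If only recombinant IL33 gives a response, check whether the stellate cells supplied a comparable concentration. If it also fails, sort out neutrophil responsiveness or choose another readout before interpreting the coculture.

Go ahead with the 0.4 µm inserts, and judge IL33's role from the neutralized and isotype wells.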